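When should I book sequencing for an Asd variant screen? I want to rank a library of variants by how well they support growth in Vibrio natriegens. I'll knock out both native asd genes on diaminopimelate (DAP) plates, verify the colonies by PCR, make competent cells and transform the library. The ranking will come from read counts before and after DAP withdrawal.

Wait until you have a host. Deleting this organism's last asd produces no mutants despite DAP, for unknown reasons, though evidence is limited to one strain.

Try the second knockout simultaneously in cells already carrying plasmid asd and in empty-vector cells given DAP, lysine, threonine and methionine, checking the chromosome by PCR. DAP-dependent mutants from the fed cells would support your design. Otherwise, try complementing first, which is unproven here and means redesigning how the library goes in. Book sequencing after that test.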